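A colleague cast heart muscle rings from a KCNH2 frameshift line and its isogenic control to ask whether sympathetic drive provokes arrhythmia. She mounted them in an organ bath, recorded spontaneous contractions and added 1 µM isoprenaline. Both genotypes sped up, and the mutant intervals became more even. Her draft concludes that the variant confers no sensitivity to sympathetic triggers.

That conclusion requires nerves. KCNH2 variants can make sympathetic neurons hyperactive, and their firing can disrupt muscle that isoprenaline steadies. She should fuse variant-carrying sympathetic organoids to mutant and control rings for six weeks, alongside all-control tissues. She should then block cholinergic effects with 100 nM atropine, apply 30 µM nicotine, and compare interbeat-interval standard deviation over the first 30 seconds with baseline, because the response can fade. Irregularity that survives propranolol may still be neuronal. Until then, her draft can report only the muscle's response to isoprenaline.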